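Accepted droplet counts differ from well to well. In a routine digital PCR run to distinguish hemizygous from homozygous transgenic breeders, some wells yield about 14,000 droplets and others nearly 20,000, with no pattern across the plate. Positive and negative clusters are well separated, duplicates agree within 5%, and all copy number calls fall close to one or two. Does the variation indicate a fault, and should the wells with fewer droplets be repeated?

No, this is normal variation, and those wells don't need repeating. Counts of 14,000 to 20,000 are typical for a system that makes about 20,000 droplets, and reflect small differences in droplet generation, transfer and reading.

Concentration is calculated from the fraction of droplets that are positive, so a lower total only widens the confidence interval slightly. That is negligible when distinguishing one copy from two. With clean clusters and duplicates within 5%, you can use these calls to set up your breeders.

In future runs, I'd repeat a well if:

- It has fewer than about 10,000 accepted droplets.
- The clusters are too smeared to place a threshold confidently.
- The copy number falls between calls, around 1.3 to 1.7, or duplicates give different genotypes.

If you transfer droplets by hand, slow, steady pipetting helps keep counts up, but nothing here calls for changing your method.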